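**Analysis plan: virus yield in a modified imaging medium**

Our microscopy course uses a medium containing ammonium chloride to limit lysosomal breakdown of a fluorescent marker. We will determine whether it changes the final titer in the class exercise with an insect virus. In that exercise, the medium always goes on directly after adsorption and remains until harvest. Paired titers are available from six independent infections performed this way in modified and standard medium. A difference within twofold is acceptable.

We will compare the paired endpoints directly. Unchanged yield under constant ammonium chloride misleads when taken to mean that acidification is unnecessary, because a first dose during exponential growth may still inhibit strongly. Our question concerns only the class schedule, which is exactly the one tested, so additional start times are not needed.

We will calculate log10(modified/standard) for each pair and accept the medium if the 90% confidence interval for the mean lies between −0.30 and +0.30. The conclusion will specify the dose and schedule.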